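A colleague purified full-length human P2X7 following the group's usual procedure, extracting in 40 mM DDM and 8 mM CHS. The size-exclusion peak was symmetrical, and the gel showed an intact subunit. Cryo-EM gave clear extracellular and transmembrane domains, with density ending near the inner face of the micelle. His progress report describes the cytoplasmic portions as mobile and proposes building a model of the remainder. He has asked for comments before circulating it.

Maps like this arise when human P2X7 is extracted with an amount of CHS suited to its rodent counterparts. A sterol shortage weakens density before the first transmembrane helix and after the second, while leaving the rest almost unchanged. His gel argues against proteolysis, but neither it nor the tidy peak shows that the cytoplasmic domains stayed ordered. The claim of mobility is therefore premature.

He should repeat the extraction with 40 mM DDM and 17 mM CHS. Each 50 mL takes 1.02 g DDM and 517 mg CHS Tris salt, sonicated until dissolved. The additional sterol is needed at solubilization, so the column buffers can stay as they are.

He should then run 3D classification on both the existing particles and a small new dataset, identify classes that differ only in cytoplasmic density, and compare the proportion that are complete. A rise would point to the preparation as the cause. This check matters because 17 mM is a working value that has not been systematically optimized.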